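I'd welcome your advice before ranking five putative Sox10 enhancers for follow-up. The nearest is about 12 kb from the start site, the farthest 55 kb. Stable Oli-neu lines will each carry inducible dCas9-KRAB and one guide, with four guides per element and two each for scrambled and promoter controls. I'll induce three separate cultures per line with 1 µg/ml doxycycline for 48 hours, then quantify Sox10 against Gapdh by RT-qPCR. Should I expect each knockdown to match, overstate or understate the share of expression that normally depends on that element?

A knockdown would overstate an element's contribution if KRAB-induced heterochromatin spread from the guide site to the Sox10 promoter. Over a short induction, however, effective repression is usually confined to roughly a kilobase or a few kilobases. Your nearest candidate is 12 kb away and you induce for only 48 hours, so spreading is unlikely to affect the ranking.

The larger influences push the other way. Guides seldom shut an enhancer down completely, and some cells in each line will induce weakly. Part of the 48 hours also goes on building up dCas9-KRAB and letting existing Sox10 mRNA decay. Your promoter guides will show how much repression is achievable in that window. Compare each line with the induced scrambled controls, and favour elements where at least two of the four guides give a clear reduction.

Expect the knockdowns to give a useful ranking while tending to understate each element's contribution. A reproducible 40% drop suggests that roughly 40% or more of Sox10 expression depends on that element in these cells.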